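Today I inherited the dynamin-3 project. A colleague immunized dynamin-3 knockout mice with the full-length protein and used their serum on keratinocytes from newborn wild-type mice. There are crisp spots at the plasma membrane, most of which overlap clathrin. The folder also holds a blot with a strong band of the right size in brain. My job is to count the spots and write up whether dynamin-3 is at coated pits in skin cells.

Counting can wait. The immunized mice still made dynamin-1 and dynamin-2, but self-tolerance does not guarantee that their serum ignores either. If keratinocytes have little dynamin-3, even weak binding to plentiful dynamin-2 could explain every spot, clathrin overlap included. A band in brain tells me nothing about skin. I will blot these very keratinocytes beside brain for all three dynamins, with purified standards to compare amounts. If dynamin-3 is scarce and a recognized paralog abundant, I will report that the spots may well be that paralog. Calling them dynamin-3 requires their disappearance in matched knockout cells.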